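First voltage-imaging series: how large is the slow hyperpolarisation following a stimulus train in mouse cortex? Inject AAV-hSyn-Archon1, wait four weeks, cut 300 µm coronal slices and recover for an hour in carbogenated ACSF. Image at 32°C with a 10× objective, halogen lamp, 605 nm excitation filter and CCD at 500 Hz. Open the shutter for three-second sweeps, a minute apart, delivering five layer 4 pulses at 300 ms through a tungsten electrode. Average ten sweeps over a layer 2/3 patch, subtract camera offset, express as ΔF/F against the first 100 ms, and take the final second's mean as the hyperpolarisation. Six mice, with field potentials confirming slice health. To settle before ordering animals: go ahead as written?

Our measurement is a small brightness difference between the start and end of a three-second exposure, so anything slow can enter it. Four weeks should allow adequate expression, a minute between trains should allow recovery, and 500 Hz is ample. Field potentials establish that the slice responds, but they cannot tell us that the optical signal is voltage.

Bleaching is the obvious suspect, since a falling Archon1 signal reads as hyperpolarisation. Archon1 is quite photostable, though, and a halogen lamp is gentle, so I would not expect much bleaching of the indicator itself. The greater difficulty is that Archon1 is very dim and is normally imaged with intense red laser light. With a filtered lamp and a 10× objective, much of what we collect may be tissue autofluorescence or leaked excitation light. Subtracting camera offset removes neither. That background dilutes the true ΔF/F and can drift after the shutter opens, identically in every sweep, so averaging preserves the error.

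Stimulation adds another problem. Active tissue swells and changes its light scattering over seconds, just when we take our measurement. These changes can be roughly tenths of a percent, plausibly as large as our voltage signal. They would be reproducible, strongest in healthy slices, and absent from unstimulated sweeps. Synaptic blockers would suppress them along with real voltage responses. We could therefore obtain a convincing slow deflection in all six mice without measuring hyperpolarisation.

I would hold the full order and run a small pilot with two changes. First, interleave unstimulated sweeps and subtract them to remove drift. Second, apply the identical protocol to slices lacking Archon1, comparing absolute photon counts as well as slow deflections. We should proceed only if expressing slices are clearly brighter and their late response clearly exceeds that control. I am fairly confident that, as written, the amplitude risks being substantially optical artefact.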